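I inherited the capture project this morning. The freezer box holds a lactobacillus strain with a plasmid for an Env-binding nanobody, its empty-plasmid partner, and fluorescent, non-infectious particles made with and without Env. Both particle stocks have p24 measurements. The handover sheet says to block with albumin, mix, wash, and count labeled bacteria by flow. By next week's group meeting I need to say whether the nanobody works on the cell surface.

I first need to decide what counts as background. Particles without Env look like the natural blank, but their membranes still contain glycoproteins from the cells that made them. Those probably bind lectins on the bacteria, which albumin leaves available. The blank can be stickier than the test particle, making a working nanobody look feeble.

So the buffer matters most. I will use PBS, 2% BSA, and 50 mM methyl-α-D-mannopyranoside, which means 97 mg of sugar per 10 mL. Controls get it too. It should bring Env-deleted binding down to something like a fifth without costing me capture. I must confirm that our nanobody does not recognize mannose, which would rule this out. I would also omit it if the question included natural adhesion.

After matching stocks by p24, I will cross two strains with two particle types, using 3 × 10⁷ washed cells in each tube. The evidence is narrow and the mechanism unproven, so my first run gets a duplicate set without sugar.

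For dose, I will span 2.5–20 µL of concentrate, keeping total volume equal, and choose whichever stands clearest of both backgrounds. Tubes will sit at 4°C for 4–5 hours, a usable condition that may not be the best. I will then wash twice with 1 mL of cold binding buffer, an untested but reasonable choice, fix in 4% formaldehyde, and measure percent fluorescent.

I want to see low, similar Env-deleted binding on both strains and nearly unchanged capture. Lingering background means titrating the sugar. A separate display-tag stain will tell me my ceiling, which may be only a third of the cells.

My slide will show all four values, plus nanobody strain minus empty-plasmid strain for Env-bearing particles. Sugar can nudge that last control upward, so I cannot drop it.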